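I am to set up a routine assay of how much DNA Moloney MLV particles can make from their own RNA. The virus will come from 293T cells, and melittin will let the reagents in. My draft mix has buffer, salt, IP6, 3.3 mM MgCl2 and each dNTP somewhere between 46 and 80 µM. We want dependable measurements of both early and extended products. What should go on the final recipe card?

DNA yield in this system depends on millimolar ribonucleotides as well as on the actual substrates. My draft has none, so it would understate what the particles can do and lose nearly all products around 1.5 kb.

One option is 6.7 mM ATP, 1.75 mM GTP, 0.7 mM UTP and 0.18 mM CTP. I can't economize by diluting that fivefold or dropping the ATP, because either change cuts yield sharply. But ATP alone at 6.7 mM gives full activity, as does CTP alone, and a single stock is easier to maintain. GTP and UTP don't do the job at that level.

I also need to resist choosing IP6 by how many cores survive. Concentrations over 160 µM would look better by that measure while badly depressing synthesis in my supplemented mix. I should stay within 40–80 µM.

The card will specify 6.7 mM pH-matched ATP and 50 µM IP6, with the other ingredients unchanged and a background tube without dNTPs in every run.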